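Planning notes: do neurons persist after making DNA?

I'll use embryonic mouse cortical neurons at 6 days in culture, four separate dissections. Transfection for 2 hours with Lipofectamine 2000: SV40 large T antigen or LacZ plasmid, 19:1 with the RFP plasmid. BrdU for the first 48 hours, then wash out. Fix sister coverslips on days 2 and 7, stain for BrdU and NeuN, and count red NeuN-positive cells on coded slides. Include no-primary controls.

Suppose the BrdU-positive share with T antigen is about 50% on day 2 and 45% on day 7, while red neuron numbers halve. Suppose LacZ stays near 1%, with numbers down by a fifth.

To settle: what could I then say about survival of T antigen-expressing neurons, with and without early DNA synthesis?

Lipofectamine delivers complexes carrying many plasmid copies, so mixed plasmids usually enter together. Could some red neurons still lack T antigen? At 19:1, few should, and 50% BrdU labelling against 1% with LacZ fits efficient co-delivery. Even if a tenth lacked it and survived like controls, survival of the true BrdU-negative expressers would be only about six points lower than it appears. Red is an adequate marker here.

Per 100 red T antigen neurons on day 2, 50 are BrdU-positive and 50 negative. By day 7, 50 remain, about 22.5 positive and 27.5 negative. That gives roughly 45% survival with early DNA synthesis and 55% without, against 80% for LacZ.

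If the four dissections agree, I could say that T antigen reduces survival in both groups, and that nearly half the neurons that made DNA early persist for another five days. Loss is not confined to that group. Its slight extra disadvantage rests on a five-point change in share, which I would not claim unless it held across dissections.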